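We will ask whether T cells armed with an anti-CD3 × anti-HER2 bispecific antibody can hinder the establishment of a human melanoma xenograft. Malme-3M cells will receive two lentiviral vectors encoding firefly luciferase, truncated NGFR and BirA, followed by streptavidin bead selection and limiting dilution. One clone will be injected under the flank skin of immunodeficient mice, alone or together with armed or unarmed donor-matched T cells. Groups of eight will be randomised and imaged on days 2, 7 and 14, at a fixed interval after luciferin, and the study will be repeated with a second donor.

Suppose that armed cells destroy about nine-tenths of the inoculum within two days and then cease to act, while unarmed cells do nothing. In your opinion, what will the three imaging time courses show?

The camera reports living, luciferase-expressing cells that receive luciferin and oxygen, so I would first check that a tenfold difference in cells stays a tenfold difference in light. Luciferase turns over within hours, so killed cells should be dark by day 2. A usual luciferin dose is about 10 micromoles per mouse, vastly more than a small graft consumes. Assuming a million cells giving very roughly 10⁷ to 10⁸ photons per second, a tenth of that still clears a background of around 10⁴ to 10⁵.

The more serious risk is that the larger inoculum runs short of oxygen. A million cells occupy a few cubic millimetres, oxygen diffuses only 0.1 to 0.2 mm, and new vessels take roughly a week. Controls could therefore lose or dim proportionally more cells. However, erasing the gap would require a tenfold disadvantage, and the armed-group survivors sit in a similar unvascularised deposit, among T cells and debris. Narrowing by perhaps twofold is more plausible.

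Could the survivors catch up? Malme-3M grows slowly. Even at a generous doubling time of four days, days 2 to 14 allow only eightfold growth, which the controls also enjoy. Tenfold depletion represents 3.3 doublings, or a delay of about two weeks or more, and controls are unlikely to reach a size-limited plateau that soon.

I therefore expect the tumour-only and unarmed curves to overlap, with the armed curve already about tenfold lower on day 2 and roughly parallel on a log scale through days 7 and 14. All three may stall or dip during engraftment before rising. On a linear plot, any growth will widen the absolute gap and resemble continuing suppression, although the killing ended before your first image. Plot log flux and compare slopes, and avoid normalising to day 2, which would erase the effect.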